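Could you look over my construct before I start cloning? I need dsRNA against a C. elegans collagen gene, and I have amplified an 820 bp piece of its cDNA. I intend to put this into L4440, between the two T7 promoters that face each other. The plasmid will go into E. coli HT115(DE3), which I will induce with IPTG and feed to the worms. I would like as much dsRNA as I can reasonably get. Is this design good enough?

Yes, keep it. Facing promoters are a poor choice when both strands are transcribed together in a cell-free reaction. There they give several times less dsRNA than outward-facing promoters with a target copy each, probably because opposing polymerases hinder one another. Your RNA will be made inside E. coli, where that penalty does not appear for targets of about 400 bp and longer. At 820 bp, expect the standard layout to do as well or up to about twice as well. I would reconsider only for a very short insert, near 120 bp. These size boundaries rest on limited evidence, but your fragment is well clear of them.

Here is how I would proceed.

1. Check that the fragment has no long matches to other collagen genes, since the family is large.
2. Clone one copy between the promoters. Either orientation works, because both strands are transcribed.
3. Sequence the insert and both promoters, then transform HT115(DE3). This strain supplies inducible T7 polymerase and lacks RNase III, which would degrade the duplex.
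4. Grow a fresh colony overnight at 37°C in LB with ampicillin.
5. Seed worm plates containing 1 mM IPTG and 25 µg/mL carbenicillin, and leave them overnight at room temperature to induce.
6. Add synchronized worms. Include an empty-vector control and a positive control with an obvious phenotype.
7. Score the animals, and measure knockdown by RT-qPCR with primers outside the cloned region.

If knockdown is weak, check production before redesigning anything. Extract RNA from induced bacteria, treat it with DNase and RNase T1 to remove DNA and unpaired RNA, and purify it. On a native gel, look for a band slightly longer than your insert, since it includes some flanking vector sequence. There is no reason to take on the work of cloning a second target copy.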